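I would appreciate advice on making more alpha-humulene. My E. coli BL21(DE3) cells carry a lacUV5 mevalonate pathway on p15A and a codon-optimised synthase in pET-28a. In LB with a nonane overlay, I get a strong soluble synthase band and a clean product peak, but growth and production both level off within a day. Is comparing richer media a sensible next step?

Yes, compare your LB directly with Terrific Broth containing 4% glycerol, using the strain you have. I would postpone medium work if the synthase were under trc, which can make too little enzyme to keep pace with a mevalonate pathway. Your pET vector already uses T7, your host supplies the polymerase, and the protein is plentiful and soluble. There is no promoter swap to make.

Split three independent starter cultures between the two media, filling each flask to a quarter of its capacity. Induce at the same cell density with your usual IPTG dose, add one-fifth volume of nonane and shake at 30°C. Record density, pH and humulene daily for three days. To obtain titre, multiply the concentration in the nonane by the ratio of remaining nonane to broth volume.

Choose the medium with the reproducibly higher final titre, and look at product per unit biomass to see whether the gain simply reflects more cells. This recipe is only a starting point, so adjust glycerol and IPTG afterwards.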